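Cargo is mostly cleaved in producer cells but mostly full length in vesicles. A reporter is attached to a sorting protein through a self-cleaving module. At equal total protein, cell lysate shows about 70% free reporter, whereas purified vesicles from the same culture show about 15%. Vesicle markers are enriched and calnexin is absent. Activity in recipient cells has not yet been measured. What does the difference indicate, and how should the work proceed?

The difference most likely reflects selection during sorting. Reporter is actively loaded only while attached to the sorting protein, so molecules that cleave early stay in the cytosol and vesicles collect the uncleaved remainder. The 15% probably represents cleavage after loading plus a little passive uptake. This is expected, and your markers support a reasonably clean preparation. It may also be the final figure, since NS3 and DnaB intein modules tend to cleave no further once vesicles are isolated.

Check your module once by incubating aliquots at 37°C for 0, 4, 24 and 48 hours, with a parallel set at 4°C. Stop each in hot SDS buffer and blot equal particle numbers within the linear range. Treat the first and last samples with proteinase K, with and without Triton, to confirm that the free reporter is enclosed. Also lyse some producer cells directly in hot SDS, since cleavage during extraction can inflate the 70%.

Add an incubation to your protocol only if the free fraction rises while total signal holds. If it stays flat, use vesicles fresh or store them at −80°C, and seek any gains during production. The lumen may be unsuitable, or you may have enriched molecules that cannot cleave. To explore this, repeat in 0.1% Triton under the module's preferred conditions, such as pH 6 to 6.5 for a pH-sensitive intein or a few millimolar DTT for a thiol-dependent module. Rescue points to the environment, whereas no change suggests misfolding and favours a longer linker or a different module.

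Run the recipient assay now, because 15% may be enough. Compare three or four particle-matched doses with a non-cleaving mutant and a reporter expressed without the sorting protein. Use a readout requiring cytosolic or nuclear access, since total luminescence or fluorescence also counts vesicles stuck in endosomes. A VSV-G version will help distinguish poor escape from poor release.

Redesign only if release proves limiting, and compare constructs by free reporter per particle. Simply speeding up cleavage could improve the percentage while lowering the amount loaded.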